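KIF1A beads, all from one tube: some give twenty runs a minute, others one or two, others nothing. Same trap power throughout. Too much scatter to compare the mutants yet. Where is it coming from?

My best bet is uneven motor number. At single-molecule dilutions most beads should do nothing, while the very busy ones may carry several motors or an aggregate. Retest a few busy and quiet beads on the same stretch of microtubule, at matched height, to see whether the rate stays with the bead.

1. If it does, suspect loading, especially if busy beads reach forces well above about 3 pN. Clear the motor at 100,000 g for 10 minutes at 4 °C, sonicate the beads before coating, and mix equal volumes quickly. Dilute until no more than 30% move, when over 80% of movers should carry one motor.

2. If the rates converge, it was height or the microtubule. Binding falls steeply as the gap grows, so find the surface for each bead, back off about 50 nm and centre over the filament.

3. If everything fades with chamber age, motors are dying or detaching. Use 1 to 2 mM MgATP and an oxygen scavenger, and change chambers every 30 minutes.

If the scatter persists, compare force, velocity and attachment time using about 15 beads per mutant across three coatings, and get landing rates by TIRF. Treat each bead as one data point so the busy ones don't dominate, and run wild type the same day in identical buffer, since KIF1A binding is very salt sensitive.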